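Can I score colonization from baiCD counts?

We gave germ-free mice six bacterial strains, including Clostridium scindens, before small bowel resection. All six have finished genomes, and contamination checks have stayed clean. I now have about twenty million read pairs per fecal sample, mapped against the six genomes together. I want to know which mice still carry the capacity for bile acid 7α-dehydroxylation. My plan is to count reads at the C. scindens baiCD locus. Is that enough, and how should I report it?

Best answer: Yes, that is enough here.

Counting baiCD becomes misleading when you search an unknown, disturbed community, such as stool from a short bowel patient. There, baiA, baiB, baiCD, baiF and baiH can all turn up with almost no secondary bile acids, probably because other bacteria supply related enzymes. Such samples need a call based on baiE, searched with diverse references and supported by baiG or baiI.

Your mice contain only six known genomes, and you mapped against all of them together. A read from a related enzyme has its own correct place to align, and there is no unknown producer for your references to miss. You can go ahead as follows.

1. Remove duplicates and low-quality alignments, and keep pairs that map uniquely.
2. Count fragments overlapping the C. scindens baiCD locus, counting each pair once. Two independent fragments are a reasonable starting requirement for detection.
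3. Apply the same rule to your extraction blanks to check for carryover.
4. To compare mice, divide each count by the gene length in kilobases and by the millions of mapped bacterial pairs.
5. Work out what a zero means. Expected fragments are roughly read pairs × carrier abundance × gene length / genome length. With twenty million bacterial pairs, a gene of about 2 kb and a genome of about 3.5 Mb, expect around eleven fragments at 0.1% abundance, but only one at 0.01%.
6. For borderline mice, look at unique coverage across the rest of the C. scindens genome, which you already have.
7. Report each mouse as detected or not detected, with its normalized count and sequencing depth.

Describe the result as genetic capacity. If you also want to say how much deoxycholic acid the mice contain, you will need to measure their bile acids.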